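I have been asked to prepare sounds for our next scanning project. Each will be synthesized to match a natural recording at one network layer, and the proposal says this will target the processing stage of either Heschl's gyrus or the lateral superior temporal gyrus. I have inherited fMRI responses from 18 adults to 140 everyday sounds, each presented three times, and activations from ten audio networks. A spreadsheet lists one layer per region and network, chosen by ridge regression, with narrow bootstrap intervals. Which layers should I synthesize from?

Every entry in that spreadsheet comes from one metric. The narrow intervals tell me that other listeners would give similar answers under regression, but resampling cannot tell me whether another metric would. Regression reweights units and can ignore features the cortex lacks. Representational similarity analysis (RSA) counts those features against a layer. Neither is established as correct, so I need both before making any sounds.

First I'll refit cross-validated ridge models from time-averaged activations to each voxel. The score is the squared held-out correlation divided by the product of the measured and predicted responses' reliabilities. Each person's region gets the median of its voxels' best layers.

For RSA, I'll calculate one minus Pearson's r between patterns for all sound pairs, in every layer and each person's regions. I'll choose the layer whose dissimilarities have the highest Spearman correlation with the region's, then score it on reserved sounds. Correlating each person's dissimilarities with everyone else's average gives the ceiling.

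I'll keep networks that outpredict a spectrotemporal filterbank, convert layers to depth as (index − 1)/(number of layers − 1), and average over people.

Then comes the check that decides the design. Across network-region pairs, I'll correlate regression depths with RSA depths, and compare that with each metric's agreement between two groups of nine listeners. If the groups disagree, the assignments are noisy. If the groups agree far better than the metrics do, my targets depend on the metric, and further scanning is unlikely to settle them.

I'll also plot primary against non-primary depth for both metrics, run a paired signed-rank test across networks under each, and confirm that permuting weights within layers removes the ordering.

Where the metrics agree, I can synthesize from that layer, without assuming it computes what the cortex does. Elsewhere I'll use both candidates, labeled by metric. If only the ordering survives, the proposal should promise a contrast between earlier and later stages.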